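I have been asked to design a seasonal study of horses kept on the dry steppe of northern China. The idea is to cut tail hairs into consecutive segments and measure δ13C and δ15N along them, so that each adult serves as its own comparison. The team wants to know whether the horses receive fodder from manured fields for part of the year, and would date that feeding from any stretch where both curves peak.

Comparing a horse with itself won't remove seasonal changes in the weeds it eats. Here, summer leaves of wild annual C4 herbs are around 2‰ higher in δ15N than those of biennial and perennial C3 herbs. A spell of weedy grazing could make both peaks.

My first need is a local offset, particularly as labs report different results, including reversals. I'll sample C3 and C4 forage side by side at several unmanured spots and calculate D as C4 minus C3 δ15N. I must weight species by the nitrogen they probably supply, since amaranth sits well above saltwort and foxtail grass.

Next I'll turn each segment's δ13C into a C4 fraction, f, and then a nitrogen share, p = fN4 / (fN4 + (1 − f)N3), where N4 and N3 are the forage nitrogen concentrations.

From each δ15N rise I'll take away D × (p_peak − p_trough), carrying the errors through. Peaks with nothing distinguishable left I'll mark as explicable by grazing. Those with a clear excess I'll investigate for manured fodder, dung-enriched pasture or seasonal physiology.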